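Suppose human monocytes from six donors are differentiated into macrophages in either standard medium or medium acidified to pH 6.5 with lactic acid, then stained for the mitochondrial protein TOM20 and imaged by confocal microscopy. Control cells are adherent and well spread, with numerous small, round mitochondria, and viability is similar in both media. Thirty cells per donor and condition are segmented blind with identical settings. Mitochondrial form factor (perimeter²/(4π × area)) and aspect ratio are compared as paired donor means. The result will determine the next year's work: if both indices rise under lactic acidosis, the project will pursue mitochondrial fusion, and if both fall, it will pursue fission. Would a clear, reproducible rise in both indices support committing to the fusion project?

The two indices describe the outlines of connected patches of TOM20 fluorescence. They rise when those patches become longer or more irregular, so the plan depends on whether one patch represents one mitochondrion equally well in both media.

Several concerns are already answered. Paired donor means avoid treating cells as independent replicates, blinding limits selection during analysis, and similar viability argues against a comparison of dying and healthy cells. The starting shape is less reassuring. Round control mitochondria already score near the minimum of one on both indices, so almost any deformation moves them upwards. What would such a mitochondrion look like while dividing? It would bud or narrow into a dumbbell, then become two neighbouring pieces. Confocal resolution of roughly 250 nm could hide both the neck and the gap. Two equal touching circles segmented together have a form factor of about two and an aspect ratio near two, against one for their parent.

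Fission could therefore produce the very rise assigned to fusion, while the fall assigned to fission is barely available. Agreement between the indices would not help, since both come from the same outline, and the effect could recur in all six donors despite blinding. Geometry cannot say which process lactic acidosis actually favours, only that this readout could look the same for either.

I would read a rise as reduced circularity and would not commit the year on it. First I would measure mitochondrial size by electron microscopy in both media at the same time point, comparing distributions across donors. Smaller profiles would point to fragmentation, whereas longer, continuous profiles would support elongation and give a reason to investigate fusion.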